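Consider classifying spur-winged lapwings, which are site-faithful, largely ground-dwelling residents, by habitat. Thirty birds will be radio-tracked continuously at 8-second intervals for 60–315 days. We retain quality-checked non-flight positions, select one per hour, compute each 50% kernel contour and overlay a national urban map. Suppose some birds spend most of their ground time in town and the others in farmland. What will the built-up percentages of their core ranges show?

Let's picture what the 50% contour encloses: the most densely used ground, holding about half of a bird's estimated use. For a site-faithful resident, that will be its regular feeding, resting and nesting patches.

Could hourly thinning make our sample differ from the bird's real ground time? We still have up to 24 positions a day, or roughly 1,400–7,500 per bird before gaps, spread around the clock. We will miss brief visits, but those contribute little to a core range. To distort it, the bird would need a routine locked to our particular minute of each hour, which is implausible. Most discarded fixes simply repeat the same location.

We should also ask whether losses cancel between habitats. They may not, because buildings can block signals and cause more town fixes to fail quality checks. However, we need only one good fix from about 450 opportunities each hour. Reversing a clear habitat preference would take prolonged, selective blackouts, and we have no indication of those.

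Finally, we are comparing a smoothed contour with mapped land classes. A town bird's lawn might be mapped as open ground, while a farmland bird's contour might spill over a village edge. Those errors needn't cancel either, and they can shift individual percentages, particularly at boundaries. But they would have to relabel much of a compact core to swap birds that really live in different settings.

We should therefore see high built-up percentages for the town birds and low ones, often near zero, for the farmland birds, with perhaps a few intermediate values along settlement edges. The percentages describe core area, so they won't exactly equal time spent in town, but they should separate the two groups well.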